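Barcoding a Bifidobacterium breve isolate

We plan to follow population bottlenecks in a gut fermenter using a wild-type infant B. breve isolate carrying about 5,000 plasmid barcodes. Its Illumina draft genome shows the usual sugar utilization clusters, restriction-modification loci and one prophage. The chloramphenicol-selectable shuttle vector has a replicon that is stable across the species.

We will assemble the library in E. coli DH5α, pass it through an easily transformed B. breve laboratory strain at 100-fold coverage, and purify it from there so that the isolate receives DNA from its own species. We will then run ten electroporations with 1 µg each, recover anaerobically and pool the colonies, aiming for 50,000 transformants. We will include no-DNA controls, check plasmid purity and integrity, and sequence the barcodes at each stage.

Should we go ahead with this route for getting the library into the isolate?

The laboratory strain will put its own methylation pattern on your library, and that pattern may not be the one your isolate accepts. Restriction-modification systems vary widely among B. breve strains, and protection depends on methylation of particular motifs. Your draft genome shows that the isolate has such loci, but nothing you describe shows that the two strains share specificities. The laboratory strain may even be easy to transform because it has few active systems, in which case it would supply little protection. Any marks it does add could also become targets if the isolate has a nuclease that cuts methylated DNA.

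This matters because you need about 5,000 transformants per microgram. Unprotected sites in the backbone could lower the yield by orders of magnitude, leaving you with a severe bottleneck before the fermenter starts. Barcodes that happen to contain a recognition site could be lost preferentially as well.

The other risks look smaller. The replicon is stable across the species, so maintenance is unlikely to be limiting. Hundredfold coverage should preserve diversity through the intermediate strain, and the no-DNA controls will reveal background growth on chloramphenicol. However, a pure, intact plasmid can still be cut on entry, and barcode sequencing would only document the loss afterwards. Ten electroporations will not make up for a thousandfold shortfall.

I would not commit the library to this route yet. I am confident that sharing a species does not ensure protection, although these two strains could turn out to be compatible. I would have the isolate's methylation motifs determined by PacBio or nanopore sequencing, since ordinary Illumina reads do not show them, and prepare the library to match. That means removing those motifs from the backbone and barcode design where possible, and covering the remainder with the isolate's methyltransferases expressed in a suitable E. coli host.

Before scaling up, electroporate a small amount of the matched vector alongside vector from the laboratory strain. Go ahead once the measured yield projects to 50,000 colonies, and if the laboratory strain's DNA already achieves that, the extra passage will have earned its place.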